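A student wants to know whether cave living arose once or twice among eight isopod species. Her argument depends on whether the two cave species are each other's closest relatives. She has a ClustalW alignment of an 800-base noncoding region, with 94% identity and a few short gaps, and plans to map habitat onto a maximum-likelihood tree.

Question 1: How should she handle the gaps?

She should treat them as missing, because her conclusion depends on topology. A column-wise indel model's surviving advantage concerns scores that include branch lengths.

Question 2: Why doesn't high identity justify modeling indels?

ClustalW still merges unrelated bases, forcing false histories that can cancel or slightly reverse the topological gain.

Question 3: What if the methods disagree about the cave pair?

She should report the origins as uncertain, since the edge is small and thinly supported. Comparing both methods on simulated families, stripped of gaps and realigned, can check her choice.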